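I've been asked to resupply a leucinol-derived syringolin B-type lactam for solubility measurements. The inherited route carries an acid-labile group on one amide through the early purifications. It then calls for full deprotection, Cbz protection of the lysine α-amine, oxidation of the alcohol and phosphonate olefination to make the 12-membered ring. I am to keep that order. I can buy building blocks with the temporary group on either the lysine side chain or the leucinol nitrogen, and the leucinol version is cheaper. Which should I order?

The temporary group comes off before the aldehyde is even made, and that settles the purchase.

I would be choosier if it were a 2,4-dimethoxybenzyl (Dmb) group that stayed on through the olefination. For Cbz-protected chains of this family in solution, Dmb on the lysine ε-nitrogen raises the ring yield to around 80–90%. On the amide neighbouring the aldehyde, it leaves at least one phenylalaninol-derived chain unable to close. In such a route I would install it on the ε-amine by reductive amination, ahead of the phosphonoacetyl group.

Here, though, both building blocks converge on one Cbz-protected alcohol, with a hydrogen on each of those amide nitrogens. Where the group used to sit cannot influence how that compound cyclizes. I should expect the ordinary yield for an unassisted closure, somewhere around 20–60%, whichever bottle I start from. Paying more for the lysine version would buy nothing at that step.

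I'll order the cheaper leucinol building block, size the batch for a modest closure yield and follow the route as written.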